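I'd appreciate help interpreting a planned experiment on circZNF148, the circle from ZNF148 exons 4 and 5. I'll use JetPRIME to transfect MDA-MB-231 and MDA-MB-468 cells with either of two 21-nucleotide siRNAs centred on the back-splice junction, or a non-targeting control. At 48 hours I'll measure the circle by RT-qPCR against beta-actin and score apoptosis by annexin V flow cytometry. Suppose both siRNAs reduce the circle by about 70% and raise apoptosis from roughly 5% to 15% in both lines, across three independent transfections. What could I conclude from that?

I first wonder what else these siRNAs could bind, since linear ZNF148 mRNA contains both exons. A 21-mer centred on the back-splice junction, though, matches only about ten consecutive bases at either site in the linear transcript. Efficient Argonaute cleavage needs pairing through the seed and well beyond the centre of the guide, which neither half provides. Seed pairing could cause slight repression, but it works poorly outside the 3′ untranslated region. Host-gene silencing large enough to triple apoptosis therefore seems unlikely, and a linear-specific qPCR on the same RNA would easily document that.

Could the guides repress unrelated survival genes? Two junction siRNAs necessarily overlap, so they are less independent than a typical pair. Still, even a small shift changes the seed and much of its target set. Provided the seeds differ, both would have to be separately toxic to a similar degree in both lines. That is possible, but less likely than an effect of their shared target.

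Then I consider the delivery and handling. JetPRIME can stress membranes, and detaching cells can expose phosphatidylserine, so both can raise annexin V binding. The non-targeting control receives the same treatment, however, and its 5% already includes that damage. Harvesting would have to add ten percentage points selectively to the knockdown wells, which I wouldn't expect. Discarding floating cells would, if anything, understate the effect, so I'd pool them with the attached ones.

I would conclude that depleting circZNF148 by about 70% increases apoptosis roughly threefold at 48 hours in both lines, supporting a role for the circle in their survival under these culture conditions. The experiment wouldn't identify the mechanism, and rescue with an siRNA-resistant circle would strengthen the attribution, but the straightforward reading is reasonable.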